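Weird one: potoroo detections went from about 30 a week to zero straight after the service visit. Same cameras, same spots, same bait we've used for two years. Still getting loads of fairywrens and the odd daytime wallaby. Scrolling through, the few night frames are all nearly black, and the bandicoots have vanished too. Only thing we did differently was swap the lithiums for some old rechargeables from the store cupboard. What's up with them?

It's almost certainly the rechargeables. Tired NiMH cells can manage daytime photos, but their voltage sags under the infrared flash, so night shots come out black or never save. Your potoroos and bandicoots are probably still there.

1. Confirm it by triggering one camera in a dark room with the rechargeables, then with fresh lithiums.
2. If lithiums fix it, refit every camera, whatever its battery meter says.
3. If frames stay black, check that the flash settings weren't reset and nothing covers the LEDs.

Treat every night since the service as missing effort, so the zeros don't read as a decline. Before leaving each site, trigger the camera inside a dark bag and check that the picture is lit.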